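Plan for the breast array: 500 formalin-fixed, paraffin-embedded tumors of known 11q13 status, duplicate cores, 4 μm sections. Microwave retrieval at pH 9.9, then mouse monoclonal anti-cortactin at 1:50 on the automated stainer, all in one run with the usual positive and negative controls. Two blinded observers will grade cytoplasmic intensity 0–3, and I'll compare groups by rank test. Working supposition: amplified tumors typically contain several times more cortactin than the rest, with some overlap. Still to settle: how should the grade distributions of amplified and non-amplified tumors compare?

Amplified tumors should stain more strongly, since the cortactin gene lies at 11q13 and they are supposed to hold several times more protein.

Staining intensity is not proportional to protein amount, and background binding or uneven fixation could misrank individual tumors. To erase the group difference, however, background or saturation would have to flatten nearly the whole scale, or the errors would have to run against amplification status. Nothing here suggests either. All cores share one retrieval and staining run, the controls would reveal gross background or failure, and the observers are blinded. A rank test needs only that more protein generally gives a darker stain, and a severalfold difference is large enough for that. Even if only about 15% are amplified, roughly 75 tumors against 425 gives ample power despite some misgrading.

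The expected reading holds. Amplified tumors should be shifted toward grades 2–3 and non-amplified tumors toward lower grades, with overlap in the middle and a clear difference by rank test.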